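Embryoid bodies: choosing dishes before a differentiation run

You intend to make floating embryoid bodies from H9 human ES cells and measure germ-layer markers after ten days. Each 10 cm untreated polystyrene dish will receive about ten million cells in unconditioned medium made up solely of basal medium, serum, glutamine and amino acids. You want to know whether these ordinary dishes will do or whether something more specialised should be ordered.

The ordinary dishes will do. At this density and in this medium, human ES cells gather into floating aggregates, and untreated polystyrene can be regarded as nonadhesive.

That expectation fails under a different set of conditions. When dissociated cells are seeded sparsely, around 10,000/cm², in fibroblast-conditioned medium with 10 µM Y-27632 continuously present, they attach to the same plastic and self-renew mostly as separate cells. This is well established for H1 and has also been seen in everyday work with H9. Someone using that recipe for embryoid bodies would find an adherent, undifferentiated culture.

Your medium contains no ROCK inhibitor and has not been conditioned, and your seeding density is more than ten times higher. There is therefore no reason to buy special plates or run an attachment pilot.

Seed the dishes as planned. At each feed, let the aggregates settle in a tube, replace the medium and return them gently to the dish. Collect the floating embryoid bodies on day ten for marker analysis.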